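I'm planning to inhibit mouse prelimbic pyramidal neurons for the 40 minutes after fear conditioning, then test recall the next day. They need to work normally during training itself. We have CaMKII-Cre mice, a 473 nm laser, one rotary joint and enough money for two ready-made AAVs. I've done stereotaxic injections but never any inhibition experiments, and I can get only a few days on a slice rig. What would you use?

I'd use the inhibitory DREADD hM4Di, which suits long inhibition and avoids fibres, tethering and tissue heating. Buy AAV8-hSyn-DIO-hM4D(Gi)-mCherry and the matching DIO-mCherry control.

Inject about 200 to 300 nl per side at roughly 3 × 10¹² vg/ml, starting near AP +1.9, ML ±0.3 and DV −2.2 mm from the skull at bregma. Check infralimbic spread in pilot mice and allow three to four weeks for expression.

Give deschloroclozapine (DCZ), 0.1 mg/kg intraperitoneally, to both groups immediately after conditioning. It acts within about ten minutes, leaves training untouched and should wear off before recall. CNO at 3 mg/kg also works, but more slowly. Habituate the mice to saline injections beforehand, since post-training stress affects consolidation.

Spend your slice days confirming that DCZ hyperpolarises labelled cells and reduces current-evoked firing, with mCherry cells as controls.

The catch is that suppression is partial and can last a few hours. If it must start instantly or stop at 40 minutes, buy Cre-dependent stGtACR2 and a fluorophore control instead. Use your laser at about 2 to 5 mW per side, with a splitter after the rotary joint and identical illumination in controls. You'd then need the slice time to check that silencing lasts and that light onset doesn't trigger spikes.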